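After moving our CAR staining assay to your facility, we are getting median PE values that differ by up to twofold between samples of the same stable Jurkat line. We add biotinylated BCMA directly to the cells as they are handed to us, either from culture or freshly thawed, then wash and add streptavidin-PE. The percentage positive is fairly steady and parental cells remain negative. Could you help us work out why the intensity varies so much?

The likeliest cause is adding BCMA to unwashed samples, since differences in volume, cell number and medium change the staining conditions. Freshly thawed cells may also have lower surface CAR, and culture density can shift expression. All of these can alter brightness without changing the percentage positive.

Wash twice in PBS with 1% BSA, then stain 200,000 viable cells in 100 µL for 30 minutes at 4°C, using a titrated, saturating BCMA concentration and a viability dye.

To identify the cause, compare cultured and thawed cells, washed and unwashed, in one run. If washing and counting close the gap, it was sample preparation. If thawed cells stay dim, rest them for 24 to 48 hours. If differences only appear between days, check reagent lots and track the cytometer with PE beads.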